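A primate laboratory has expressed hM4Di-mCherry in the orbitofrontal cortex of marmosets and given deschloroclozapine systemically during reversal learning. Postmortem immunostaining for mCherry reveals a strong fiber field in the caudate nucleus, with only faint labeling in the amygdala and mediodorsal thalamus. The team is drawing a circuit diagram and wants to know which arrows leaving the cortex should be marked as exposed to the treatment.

An axon appears in such an image when it contains enough tagged receptor to rise above background. Roughly, the signal in a region is

S = A × R × G,

where A is the length of axon from transduced neurons, R is the tagged protein per unit length, and G is the gain of staining and imaging.

Reading S as a projection map assumes that R is similar everywhere. A membrane receptor need not be distributed evenly, so a faint region may have few axons or many axons with little receptor. Antibodies raise G, but they do not even out R.

The drug's effect does not require a high R. A systemic ligand reaches receptors on the cell body, and reduced firing can lower output along every branch. Exposure therefore follows A, and reading S in its place can make the treatment seem too selective. The procedure follows from this.

1. Estimate A with a label independent of the receptor. This is the essential step. Use unfused mCherry with comparable serotype, promoter, titer, volume, coordinates and expression time, or co-express a distinguishable cell filler.
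2. Because A depends on which neurons were transduced, confirm similar cell-body populations and check for spread into adjacent cortex.
3. Hold G constant by staining and imaging matched sections identically. Mark any additional territory as potentially affected. If both maps favor the caudate, preferential targeting is supported.
4. Because all branches are exposed, attribute behavior to caudate-projecting cells only after restricting expression to them with a retrograde recombinase strategy and retesting. Their collaterals remain exposed.
5. Because anatomy does not measure output, compare transmitter release with and without ligand before marking a target spared.

The formula supplies no correction factor. Evidence for the mismatch is qualitative, and this preparation needs its own comparison. Until then, the diagram should show receptor location and leave the amygdala and thalamic arrows open.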